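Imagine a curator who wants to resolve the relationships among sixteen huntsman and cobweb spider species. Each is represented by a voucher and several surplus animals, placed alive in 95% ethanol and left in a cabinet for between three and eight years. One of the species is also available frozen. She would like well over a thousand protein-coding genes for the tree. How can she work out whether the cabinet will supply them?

Begin with what a tree requires, which is alignable stretches of the same genes in different species. A living spider carries many RNA copies of its expressed genes. Recovering a gene takes only enough surviving copies to assemble and recognize it, so storage losses need not translate into missing genes. Assuming that room temperature leaves nothing skips this step.

In fact, good extracts from these families, after years in 95% ethanol, give a few thousand shared single-copy orthologs and a well-supported phylogeny. They recover about nine in ten conserved arachnid (BUSCO) genes, though I wouldn't bet on all of those being whole. One hunch is that drying slows the RNA's decay. Another is that it lasts in patches, and screening, amplification and homology searches do the rest.

Each stage of the work then follows from a need.

1. She needs a benchmark, so she pairs the frozen species with a few of its surplus cabinet specimens, old and recent. Extraction consumes them, so vouchers stay untouched.
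2. To release the RNA, my first try would be blotting each spider, grinding it in a 1.5 ml tube over liquid nitrogen, and using 900 µl of TRIzol with 8 µl of glycogen.
3. Some extracts may be poor, so she screens by capillary electrophoresis and counts the passes. She reads whole traces, as the natural 28S break common in arthropods distorts scores.
4. To get enough material, she synthesizes and amplifies cDNA, then sequences libraries of 500–700 bp with 250 bp paired ends.
5. To turn reads into genes, she can assemble with rnaSPAdes, collapse at 90% identity with CD-HIT, annotate from spider data, and discard prey and microbial transcripts. HaMStR assigns OrthoDB and OMA orthologs at an E-value below 1e-20.
6. Deeper sequencing finds more genes, so she equalizes depth before comparing complete BUSCOs and ortholog counts.

If the cabinet samples come near the frozen one, she should process the rest and build her tree from alignments of at least 200 amino acids with at most half the data missing.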